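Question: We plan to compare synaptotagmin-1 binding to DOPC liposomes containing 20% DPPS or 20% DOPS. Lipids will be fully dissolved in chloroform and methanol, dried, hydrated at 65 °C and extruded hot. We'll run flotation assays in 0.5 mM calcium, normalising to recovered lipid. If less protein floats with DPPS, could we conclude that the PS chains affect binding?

Best answer: Unequal liposome recovery is the obvious objection, but your normalisation covers that.

Your comparison also depends on a sparingly soluble ingredient reaching the final membrane. When a carrier liquid can't hold one component, the product is short of it, whatever was weighed out. This affects painted planar bilayers, because DPPS dissolves poorly in decane. Those have to be made by drying an aqueous lipid suspension over the aperture and adding decane last.

That loss requires a step in which DPPS must stay dissolved in a poor solvent, and you have none. It dissolves completely, is dried down with the DOPC, and is hydrated above its melting transition. So prepare both sets of liposomes as planned and compare protein per unit lipid. Reproducibly lower binding would support an effect of the PS chains.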